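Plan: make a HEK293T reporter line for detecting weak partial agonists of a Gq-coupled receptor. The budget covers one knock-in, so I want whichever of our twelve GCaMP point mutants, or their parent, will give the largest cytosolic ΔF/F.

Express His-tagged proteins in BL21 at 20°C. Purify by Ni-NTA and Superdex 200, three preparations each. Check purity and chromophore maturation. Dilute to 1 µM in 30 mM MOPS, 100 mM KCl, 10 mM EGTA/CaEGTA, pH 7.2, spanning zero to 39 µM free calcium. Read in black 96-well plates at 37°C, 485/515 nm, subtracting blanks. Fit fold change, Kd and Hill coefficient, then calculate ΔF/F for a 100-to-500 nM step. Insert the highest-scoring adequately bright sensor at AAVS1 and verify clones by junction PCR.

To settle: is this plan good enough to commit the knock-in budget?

With only one knock-in available, what matters is whether the winner in buffer will also win in HEK293T cytosol. The protein measurements themselves look sound. Gel filtration and maturation checks guard against aggregates and dark protein, 10 mM EGTA overwhelms buffering by 1 µM sensor, and reading at 37°C avoids a temperature mismatch, provided free calcium is calculated for that temperature. Your brightness requirement also guards against choosing a nearly invisible sensor.

However, all those checks could pass and still leave you with an inferior line. ΔF/F depends heavily on resting fluorescence, which is small and sensitive to the sensor's surroundings. Cytosol contains magnesium, crowded proteins and calmodulin-binding partners that your buffer lacks, and these can shift affinity or baseline brightness differently for each mutant. Folding in bacteria at 20°C also says little about maturation in human cells at 37°C. Among closely related variants, modest differences of this kind could readily reorder the ranking, and junction PCR would confirm only that the chosen sequence reached the right place.

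The assumed calcium step adds to that uncertainty. A weak partial agonist may produce a brief rise that stays well below 500 nM, favouring a faster or higher-affinity sensor than your equilibrium calculation selects. Because GCaMP responses are steeply cooperative, even a modest error in resting calcium could change the winner.

I would not commit the budget on the purified-protein ranking alone. You would probably get a working reporter, but I think there is a substantial risk that it would not be your best. Add one step first by transiently expressing all thirteen sensors in HEK293T cells carrying the receptor, with a co-expressed red marker, and measuring ΔF/F to a weak partial agonist or a low dose of full agonist. Compare cells at similarly low expression to approximate the AAVS1 line, and knock in the adequately bright sensor that performs best there.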